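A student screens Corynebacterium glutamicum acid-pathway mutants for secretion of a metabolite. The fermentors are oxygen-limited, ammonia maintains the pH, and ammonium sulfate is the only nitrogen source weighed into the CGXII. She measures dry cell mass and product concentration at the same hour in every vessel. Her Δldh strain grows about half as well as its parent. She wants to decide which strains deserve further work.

**Does the poor growth establish a redox limit?**

No. Her medium omits urea, and adding it can restore nearly parental growth. The mechanism remains unproven, and the evidence covers one background.

**How can she find out?**

She should culture parent and mutant with and without 5 g/L filter-sterilised urea, replicating each condition under identical oxygen supply.

**How should she choose strains?**

She should shortlist on titre divided by dry biomass, watching absolute titre too. A weak grower may win once rescued, so fed-batch titre, yield and volumetric productivity against the parent, both in the improved medium, should decide.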